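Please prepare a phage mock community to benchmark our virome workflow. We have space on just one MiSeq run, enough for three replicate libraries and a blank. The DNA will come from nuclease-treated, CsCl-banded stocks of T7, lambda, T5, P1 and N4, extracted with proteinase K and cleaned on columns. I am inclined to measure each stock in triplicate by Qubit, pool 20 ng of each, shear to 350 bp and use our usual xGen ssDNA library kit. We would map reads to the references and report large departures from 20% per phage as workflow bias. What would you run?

I can call a departure from 20% workflow bias only if the pool really contains equal amounts of sequenceable DNA from each phage. The genomes range from about 40 to 120 kb, but equal masses sheared to the same size give about equal numbers of fragments, so 20% is the right expectation for read share. Nuclease treatment and CsCl banding should remove nearly all free host DNA. P1 packages a little host DNA, though probably far too little to cause a large departure.

All five genomes are double-stranded, so Qubit should measure them comparably, and the ssDNA kit suits them because it denatures its input. My main concern with phage DNA would be heavily modified bases that distort dye binding or obstruct the library enzymes. None of these five has that chemistry, and ordinary host methylation on lambda or P1 should be harmless.

T5 gives me brief pause because one strand carries natural nicks, which become breaks on denaturation. However, a handful of nicks across 120 kb is negligible beside the hundreds of breaks I introduce by shearing to 350 bp. Terminal repeats, lambda's cohesive ends and P1's circular permutation may produce local coverage features, but those reads still belong to the right phage. The five are also different enough that cross-mapping should be slight. Their GC contents, roughly 39 to 50%, are moderate, and any resulting amplification skew is part of what I want to measure.

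I am fairly confident the design will do its job, so I would run it unchanged: triplicate Qubit readings, 20 ng of each DNA, shearing to 350 bp, and three xGen libraries plus the blank. Differences of a few percentage points could come from quantification and pipetting, while large, reproducible ones can reasonably be reported as bias arising from shearing onward.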